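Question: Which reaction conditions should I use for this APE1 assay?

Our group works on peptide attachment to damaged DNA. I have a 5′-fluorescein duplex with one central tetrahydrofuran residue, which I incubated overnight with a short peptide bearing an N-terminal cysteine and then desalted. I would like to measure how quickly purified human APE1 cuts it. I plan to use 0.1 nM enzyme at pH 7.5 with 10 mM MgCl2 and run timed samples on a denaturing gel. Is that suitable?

Best answer: Yes, go ahead with that buffer.

Standard conditions become misleading when a cysteine peptide has reacted with a true abasic site to form a thiazolidine. APE1 barely cuts that adduct at 10 mM MgCl2 and pH 7.5, even at micromolar concentrations, and needs low magnesium to show appreciable activity.

Your DNA contains tetrahydrofuran, however. It cannot open to the aldehyde that cysteine reacts with, so the overnight incubation cannot have made a thiazolidine. You still have an ordinary abasic analogue, which APE1 cuts readily.

Use 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA at 30°C. Start with your 0.1 nM enzyme and sample several times within the first ten minutes, diluting the enzyme if cutting is too fast to follow. Include enzyme-free and lesion-free controls. Separate the samples by 20% urea-PAGE and plot the cleaved fraction against time, taking the initial rate from the early linear portion. Your existing 5′ label is sufficient, and you need no second buffer.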